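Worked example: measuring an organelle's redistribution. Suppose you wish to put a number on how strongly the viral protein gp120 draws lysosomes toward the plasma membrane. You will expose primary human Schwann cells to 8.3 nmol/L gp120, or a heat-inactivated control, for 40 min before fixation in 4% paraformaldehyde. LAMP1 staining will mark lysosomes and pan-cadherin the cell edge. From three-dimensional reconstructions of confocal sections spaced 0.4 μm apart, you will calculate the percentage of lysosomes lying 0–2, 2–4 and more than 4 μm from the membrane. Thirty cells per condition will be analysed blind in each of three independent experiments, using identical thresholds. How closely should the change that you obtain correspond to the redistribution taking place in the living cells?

The measured change should correspond reasonably closely to the net shift of lysosomes among the three shells at 40 minutes.

Because the results are percentages, you might wonder whether newly made lysosomes could alter the shares without any existing ones moving. To raise the outer shell from, say, 40% to 50% that way, the cell would need to add a fifth to its entire lysosome population, all at the periphery. Expansion on that scale requires transcription, protein synthesis and organelle maturation over hours. Motors, by contrast, carry lysosomes at roughly a micrometre per second in bursts, so 40 minutes is ample for relocation.

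Paraformaldehyde preserves position well on the scale of these shells, and sections 0.4 μm apart sample them adequately. Blinding and identical thresholds keep boundary errors similar between conditions, although movement within a shell goes uncounted. Calculate the treated-minus-control difference for each shell in each experiment, and report the mean and spread of the three experiments, in percentage points, as your measure of redistribution.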